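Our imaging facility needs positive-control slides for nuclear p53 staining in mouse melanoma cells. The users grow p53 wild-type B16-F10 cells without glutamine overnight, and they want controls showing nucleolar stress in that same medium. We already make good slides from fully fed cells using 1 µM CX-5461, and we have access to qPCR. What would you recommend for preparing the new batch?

The usual approach is to carry the established dose into the new medium, but that could give you a positive control with no signal. Glutamine-deprived cells can keep their pre-rRNA at vehicle levels under 1 µM CX-5461. They go on synthesising the MDM2 inhibitors uL5 and uL18, yet p53 does not accumulate.

Make a trial batch first. Condition cells for 16 hours with zero or 4 mM glutamine, then expose each set to vehicle, 1, 5 and 10 µM for eight hours. Stain coverslips for p53 and use sister wells for RT-qPCR with mouse 5′ external transcribed spacer primers. Compare each with its own medium's vehicle, and adopt the smallest dose giving both less pre-rRNA and more p53.

Around 10 µM is a reasonable first guess, but it comes from colorectal cancer cultures and may not transfer to mouse melanoma. If both signals stay flat, question the dose first. If pre-rRNA alone drops, look downstream. Before labelling the slides as nucleolar stress, check γH2AX and dependence on uL5/uL18, since CX-5461 also targets topoisomerase II.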